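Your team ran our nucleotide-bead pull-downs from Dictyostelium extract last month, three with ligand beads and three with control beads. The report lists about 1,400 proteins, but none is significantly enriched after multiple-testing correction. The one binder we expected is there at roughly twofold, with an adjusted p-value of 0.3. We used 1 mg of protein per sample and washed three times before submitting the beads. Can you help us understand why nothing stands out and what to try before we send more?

The likeliest explanation is that background binding is swamping the specific signal. A list of 1,400 proteins with the expected binder at only twofold suggests that both bead types carry much the same material. With three replicates, that difference rarely survives correction, so real binders may still be in the list.

Poor capture is the next possibility, because endogenous nucleotide can compete, the linker can obstruct binding, and Dictyostelium extracts are rich in proteases and nucleotide-degrading enzymes. The third is variation between replicates or imputation of missing values. Ask us for the unimputed intensities and replicate correlations, which need no new samples. Consistently high signal in the controls indicates background, weak signal on the ligand beads suggests poor capture, and one stray sample points to handling.

To reduce background, clarify the extract hard, ideally at 100,000 g for 30 minutes if your targets are soluble, and preclear it on control beads. Use only 10 to 20 µL of beads, bind for an hour at 4 °C, and give five quick washes with 150 mM salt and 0.1% NP-40. Finish with two detergent-free washes and a fresh tube. Eluting with 1 to 5 mM free nucleotide often helps most, since it leaves sticky proteins behind.

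To improve capture, desalt the extract, add protease inhibitors and a suitable phosphatase or phosphodiesterase inhibitor, and include magnesium if binding needs it. Increase the input to 3 to 5 mg once the background is down. A better control is ligand beads with extract preincubated with about 1 mM free nucleotide.

Before sending more, blot the input, flow-through, washes and eluate for your expected binder, using a tagged version if necessary. If it stays in the flow-through, try another linker position, and if it leaves in the washes, shorten them. Without a blot, send us one pilot pair. Once you see roughly fivefold to tenfold enrichment that free nucleotide abolishes, submit four biological replicates per group.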